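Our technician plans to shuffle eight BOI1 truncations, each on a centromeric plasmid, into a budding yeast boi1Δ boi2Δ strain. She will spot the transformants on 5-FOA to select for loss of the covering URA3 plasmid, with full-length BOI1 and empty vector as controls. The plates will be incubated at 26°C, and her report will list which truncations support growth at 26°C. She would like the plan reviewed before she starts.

The plan is sound. Temperature choice needs care in this strain when the aim is to make a mutant fail in the heat, because some plasmid-borne mutants of full-length BOI1 fail at 35°C yet grow quite well at 37°C. Those need testing at 35°C, where their defect shows.

Here, both the plates and the conclusion concern 26°C alone. No restrictive temperature is involved, so warmer plates would add nothing to the answer. She should compare each truncation with the two controls and report growth at 26°C just as she proposes.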